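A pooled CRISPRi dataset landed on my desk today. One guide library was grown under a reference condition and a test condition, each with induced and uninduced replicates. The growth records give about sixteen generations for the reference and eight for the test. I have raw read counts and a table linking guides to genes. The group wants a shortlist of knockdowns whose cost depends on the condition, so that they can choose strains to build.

What matters most is whether sixteen generations really give twice the log2 fold change (LFC) of eight. Escapers, count floors and shifting pool composition could flatten depletion, while knockdown lag pushes the other way. A guide stuck at −4 in both screens would look twice as costly per generation in the test. A linear covariate makes the same assumption, and replicates share the error, so small P values won't save me.

I'll therefore plot long against short LFCs with a smooth curve. A straight line of slope two means linear scaling will do. Otherwise, I want departures from that curve, and will proceed as follows.

1. I convert to counts per million, average each condition's uninduced replicates into a baseline b, and drop poorly covered guides.
2. For each induced abundance x, I estimate strain doublings as n = m + log2((x + 0.5)/b), where m is that culture's generations.
3. I assemble one matrix N, with guides as rows and both conditions' induced samples as columns. Running limma's normalizeBetweenArrays(N, method="cyclicloess") gives n*.
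4. I rebuild induced counts as b × 2^(n* − m), rescale to each sample's original total, and round. Uninduced counts stay untouched.
5. I replot, because LOESS may also have removed the overall scale difference. If the slope is two, exposure is generations of induction, zero for uninduced, centered and scaled. If it is near one, exposure is an induced/uninduced indicator, or I would correct twice.
6. I fit ~ condition * exposure in DESeq2 and test the interaction with, say, lfcThreshold=1 and adjusted P below 0.05, remembering that the threshold's units follow my coding.

Interactions should then center on zero at every depletion level, with few ribosomal hits. Guides at the floor in both conditions remain unreadable.

This correction hasn't been benchmarked, and by assuming that most similarly depleted guides behave alike, it can erase real global differences. Its scores are relative, so I'll request growth rates for individual mutants, and matched generations next time.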